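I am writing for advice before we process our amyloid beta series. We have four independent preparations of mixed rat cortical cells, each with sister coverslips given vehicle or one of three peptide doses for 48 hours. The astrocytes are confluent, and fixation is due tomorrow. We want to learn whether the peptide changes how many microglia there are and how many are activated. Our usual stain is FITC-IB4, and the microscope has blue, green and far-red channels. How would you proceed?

The most important change is to take your totals from Iba1 on every coverslip. IB4 can miss ramified microglia against astrocytes while staining round, activated ones intensely. Your vehicle group would probably be undercounted most, and activation alone could resemble a severalfold population increase. Relaxing the threshold would let in background as well.

1. Give the cells 25 minutes in 4% paraformaldehyde, permeabilize them in 0.1% Triton X-100, and block with 2% donkey serum for two hours.
2. Leave them in rabbit anti-Iba1 overnight at 4°C. Try 1:800 first, adjusting on untreated spares until slender processes show clearly. OX42 against CD11b at 1:50 is another option.
3. Follow with one hour in a matching Cy5 secondary. Add a nuclear stain and your FITC-IB4, using a buffer with calcium for the lectin. Process sister coverslips together.
4. Collect at least ten random fields per culture at identical settings. Do not navigate by the green signal.
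5. Score one microglial cell for each nucleus inside an Iba1-positive body, regardless of shape or lectin brightness.
6. Count the round, IB4-bright cells among them, judging brightness against adjacent astrocytes. If you automate this, calibrate size and intensity limits on coded images scored by hand, then lock them.
7. For each dose, report Iba1-positive cells per area and the round fraction, which is the step 6 count divided by the step 5 count. Compare doses within each preparation, and back any activation claim with MHC II or IL-6.

The evidence that IB4 misses cells is qualitative, so I cannot tell you your loss in advance. Measure it on vehicle coverslips by scoring green alone, uncovering Iba1, and calculating the detected share for each shape. A sugar-competition control cannot replace this, since it tests only specificity. Lectin alone becomes acceptable for future totals if the two stains agree in your hands.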